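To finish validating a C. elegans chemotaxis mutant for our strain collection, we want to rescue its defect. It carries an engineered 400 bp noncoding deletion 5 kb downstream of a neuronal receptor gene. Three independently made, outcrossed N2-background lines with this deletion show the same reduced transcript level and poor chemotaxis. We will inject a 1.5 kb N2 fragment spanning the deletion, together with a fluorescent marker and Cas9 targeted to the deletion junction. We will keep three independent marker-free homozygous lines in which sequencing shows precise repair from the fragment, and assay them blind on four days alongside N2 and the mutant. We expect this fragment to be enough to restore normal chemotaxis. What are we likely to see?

I have a noncoding deletion 5 kb downstream of the gene that lowers its transcript, which suggests a lost cis-regulatory element. A 1.5 kb fragment carrying that element would probably do nothing from an extrachromosomal array, since it would be separated from the promoter it serves. But here the fragment is a repair template. Precise repair puts the missing 400 bp back at its native position, so it needs to carry neither the promoter nor the coding sequence.

Is it long enough for that job? Subtracting 400 bp leaves 1,100 bp of homology, or about 550 bp per side if centred, which is ample for an insertion this size in worms. The guide targets the deletion junction, and restoring the sequence splits that target, so the template and repaired allele should escape cutting. Low editing efficiency would mean more screening, without changing the phenotype of the lines kept.

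Could leftover DNA confuse the result? Injected fragments can form arrays, and many copies of a regulatory element might soak up transcription factors or provoke silencing. Keeping marker-free lines selects against those arrays, and sequencing establishes precise repair at the locus. A stray insertion or off-target mutation is unlikely to recur in three independent lines.

Next I need to ask whether the deletion really causes the defect. Three independently made, outcrossed lines share both the lower transcript level and the poor chemotaxis, making a background mutation very unlikely. The element might also act on another gene, so rescue would not prove that the receptor mediates the behaviour. That does not affect validation of the deletion, though, since repair restores the sequence whatever it regulates. Blind assays over four days, with N2 and the mutant alongside, cover scoring bias and daily variation.

The repaired animals should be effectively N2 again at this locus. I expect all three lines to chemotax at about the N2 level while the mutant stays defective, and I would go ahead as planned.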